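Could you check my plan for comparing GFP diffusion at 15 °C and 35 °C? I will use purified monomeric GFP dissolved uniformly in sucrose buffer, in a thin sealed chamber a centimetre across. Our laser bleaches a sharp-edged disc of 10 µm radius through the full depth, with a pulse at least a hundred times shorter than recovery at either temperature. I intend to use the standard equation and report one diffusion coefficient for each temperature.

Your plan is sound. The time to distrust that equation is when comparing free fluorescent protein inside nuclei, as is established for EYFP in feline kidney cells. There the space is confined, molecules move during the bleach, and a small slow pool may shift the fitted value. Labs get different answers about that pool, so nuclear work calls for simulating the bleach and checking each condition for misfit.

Your GFP is purified, in a uniform liquid far wider than the spot, and your pulse ends before appreciable recovery occurs. Those are the conditions the equation assumes, so proceed in the normal way.

1. Let the chamber reach the set temperature, and measure it near the sample, because the viscosity of sucrose solution is sensitive to temperature.
2. Choose a field well away from the edges and collect several prebleach frames at low illumination.
3. Bleach the disc and confirm its radius, w, in the first image. Take care here, since the radius is squared and a 10% error becomes about 20% in the result.
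4. Record at intervals of about a tenth of the half-time or less, continuing until the curve flattens.
5. Subtract background, divide by a distant unbleached region to correct for fading, and scale the prebleach signal to one.
6. Find t½, the time after bleaching at which the signal is halfway from its first postbleach value to its final level.
7. Calculate D = 0.224w²/t½. With w in micrometres and t½ in seconds, D comes out in µm²/s.
8. Repeat at fresh positions and in independently prepared chambers at both temperatures.

A difference between the two values can be read directly as a change in how fast the GFP diffuses. Report one mean coefficient per temperature, with its uncertainty across chambers.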